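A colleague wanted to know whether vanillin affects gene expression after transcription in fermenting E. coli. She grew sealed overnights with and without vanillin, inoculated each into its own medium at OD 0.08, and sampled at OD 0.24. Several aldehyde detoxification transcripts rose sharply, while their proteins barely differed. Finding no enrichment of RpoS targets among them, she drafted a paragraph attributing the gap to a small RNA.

The draft proposes a regulator for a gap that the control's history could create unaided. After only 1.6 doublings, a third of the biomass dates from the overnight, although the mRNA is minutes old.

Her matched precultures do not protect her. Treated cells can consume vanillin and switch their response down, while untreated fermenting cells accumulate acetaldehyde and switch detoxification on. The control may thus begin with more enzyme, leaving the treated culture to catch up. These enzymes need not be RpoS targets, so her enrichment test settles nothing.

She should measure them in both inocula, scaled to steadily growing controls, to obtain T for treated and C for untreated. For a stable protein with constant mRNA ratio r, her expected protein ratio is (T + 2r)/(C + 2). She should then harvest again after log2[(C − 1)/0.1] exponential doublings with vanillin maintained, which brings the inherited excess down to 10%.

A surviving gap would justify investigating regulation. For now, the paragraph should report transcript induction without a detectable protein difference at 1.6 doublings, with carryover as a plausible cause.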